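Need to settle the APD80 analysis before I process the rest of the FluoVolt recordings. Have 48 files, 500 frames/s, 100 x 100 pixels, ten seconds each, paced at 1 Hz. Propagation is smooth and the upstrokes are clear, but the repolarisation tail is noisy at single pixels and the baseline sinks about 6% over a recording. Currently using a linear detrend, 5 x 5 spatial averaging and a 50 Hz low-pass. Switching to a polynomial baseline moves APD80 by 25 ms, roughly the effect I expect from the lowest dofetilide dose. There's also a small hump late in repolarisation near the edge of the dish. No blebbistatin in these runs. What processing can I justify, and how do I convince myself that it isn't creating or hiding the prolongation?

I'd fit the baseline to diastolic points only, then average aligned beats to clean up the tail. A polynomial fitted to the whole trace can absorb part of the action potential, which probably explains your 25 ms shift.

Take the median of the 50 to 100 ms before each stimulus, checking that repolarisation has finished even at the highest dose. Fit a line through those points and calculate ΔF/F0 against it. Use a single exponential instead if the diastolic residuals consistently curve. Keep the 5 x 5 averaging and the 50 Hz filter, run at zero phase. Align the eight or nine complete beats on maximum upstroke slope, average them, and measure to the interpolated 80% crossing. Check individual beats first, and report missed capture, alternans and early afterdepolarisations separately, since averaging hides them.

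The edge hump is probably motion. Look for movement in the raw frames and for a hump that changes sign between neighbouring pixels. A real afterdepolarisation should keep its polarity and generally become more common with dofetilide. Apply a fixed edge mask and signal-to-noise threshold, using the same pixels before and after drug where paired. A repeat dish recorded before and after 5 to 10 µM blebbistatin would help settle it, though para-aminoblebbistatin behaves better under blue light.

To validate the pipeline, build synthetic traces from a clean action potential with repolarisation prolonged by 0, 10, 25 and 50 ms. Add realistic noise and 6% drift, both linear and curved. I'd want each prolongation recovered within about 5 ms, including zero. Then process a few vehicle and drug files with both baseline models, 3 x 3 averaging and a 100 Hz cutoff. Absolute APD80 may move, but the drug effect should hold. If it doesn't, report that range and add APD50, which is less sensitive to the tail but can understate hERG block.

Freeze the settings, run all 48 blinded, and treat dishes as your replicates.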